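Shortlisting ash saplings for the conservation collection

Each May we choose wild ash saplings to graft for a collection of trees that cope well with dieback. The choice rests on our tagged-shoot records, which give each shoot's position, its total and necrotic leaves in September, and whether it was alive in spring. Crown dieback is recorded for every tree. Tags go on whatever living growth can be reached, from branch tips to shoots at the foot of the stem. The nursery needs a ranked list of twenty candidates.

Do not rank trees on all their shoots together. Vigorous collar sprouts can keep clean leaves and survive winter on highly susceptible saplings, which could put nearly dead trees at the top of the list.

1. Flag shoots with more than 20 leaves and look up their positions. Most will probably be collar sprouts beneath ruined crowns.
2. Plot necrosis and death against leaf count and origin within each plot and year. The evidence for this pattern is limited, so the cutoff needs checking locally.
3. Put flagged shoots in a separate table. Their condition does not establish lasting resistance.
4. Treat shoots killed by girdling below the annual growth as missing, because the infection may have entered elsewhere.
5. Rank on crown condition and ordinary-shoot survival. Leaf necrosis alone separates trees poorly, since it can be similar on damaged and healthy-looking saplings.
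6. Give no shoot score to a tree represented only by vigorous sprouts, as it has no comparable measurement.
7. Repeat the ranking with every shoot included, and report which trees rise. Do not shortlist a tree on the strength of that rise.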